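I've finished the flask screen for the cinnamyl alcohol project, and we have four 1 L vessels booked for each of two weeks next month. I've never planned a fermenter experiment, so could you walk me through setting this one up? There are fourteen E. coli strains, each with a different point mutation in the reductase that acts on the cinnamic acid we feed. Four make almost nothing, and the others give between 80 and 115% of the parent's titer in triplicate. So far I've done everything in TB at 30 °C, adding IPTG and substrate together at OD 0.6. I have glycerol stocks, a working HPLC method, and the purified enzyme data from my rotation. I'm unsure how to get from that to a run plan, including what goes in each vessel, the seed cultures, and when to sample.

I'd run the parent and three mutants in batch, repeating in week two with fresh seeds and reassigned vessels. Choose using titer plus enzyme activity (kcat and kcat/Km) and stability, since 115% may be noise. From the ten producers, take the top one, the slowest enzyme whose strain grows normally, and one filling the largest activity gap. Even with leftover acid in flasks, a slow variant may win in the fermenter by limiting toxic cinnamaldehyde buildup.

1. Streak stocks, then grow single colonies overnight in 25 mL with antibiotic.
2. Calibrate pH before autoclaving and oxygen afterward, ideally with an experienced colleague.
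3. Inoculate 600 mL TB containing antibiotic and antifoam to OD 0.05.
4. Hold 30 °C, pH 7 and 30% dissolved oxygen, using 1 vvm air and automatic stirring control.
5. Keep your flask induction timing and concentrations for comparability.
6. Sample at induction, every two hours until eight, then at 24 and 48, measuring OD, acid, aldehyde and alcohol.

If cinnamaldehyde accumulates and growth stalls, split the substrate into smaller doses in week two.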